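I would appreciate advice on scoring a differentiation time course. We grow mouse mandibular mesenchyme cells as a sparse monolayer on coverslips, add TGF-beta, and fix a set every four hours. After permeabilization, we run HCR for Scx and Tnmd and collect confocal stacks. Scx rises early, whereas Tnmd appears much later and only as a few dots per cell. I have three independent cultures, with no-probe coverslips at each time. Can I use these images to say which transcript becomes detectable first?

Yes, you can score the images you have. Late detection of a faint gene is suspect when it comes from a fixed, intact embryonic face, where early expression in dense mesenchyme can be missed and onset needs fresh-frozen sections. Your cells form a sparse monolayer, directly exposed to fixative and probes, so sectioning has nothing to offer.

1. Confirm that each channel was acquired with constant settings throughout the series.
2. Outline the cells and count dots through their full depth, with the time labels hidden.
3. Set a positivity threshold for each channel from the no-probe coverslips, and apply it unchanged.
4. Plot the fraction of positive cells against time, treating each culture as one replicate.
5. Record when each gene first exceeds background consistently across cultures.

If Scx crosses earlier in each culture, report that it is detected first, at a resolution of four hours. If it is present on the first coverslip, give its onset as at or before that time.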